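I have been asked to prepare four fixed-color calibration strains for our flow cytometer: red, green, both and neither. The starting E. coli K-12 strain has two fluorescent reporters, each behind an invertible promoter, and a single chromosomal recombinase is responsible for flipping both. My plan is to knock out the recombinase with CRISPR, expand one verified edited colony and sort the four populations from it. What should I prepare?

One edited colony could hold just one frozen state, leaving nothing else to sort. I'll type colonies from several independent edits first. In Bacteroides fragilis YCH46, temporarily restoring the recombinase BF2766 by plasmid yields all four promoter combinations. Since that needn't carry over to our circuit, it is something to try for missing colors. I'd supply our recombinase on a nonintegrating plasmid, confirm flipping by PCR, passage separate cultures without antibiotic and type about 30 sensitive clones. I'll freeze only restreaked clones that lack plasmid and gene and stay fixed through passage.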